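When a tool reaches more cell types than its name implies, the named type gets credit for everything. That is my summary of today's reading.

In fly larvae, VGAT-Gal4 is used to manipulate GABA-releasing neurons, yet it also acts in insulin-producing cells that regulate growth. A change in body size can be assigned to the wrong neurons unless those cells are tested separately.

In adult flies, stimulating cells with a "brain" driver can produce extra sleep followed by a deficit. The deficit probably arises in nerve cord neurons that the driver also labels, which can be tested by blocking it there. An apparent two-stage response can involve two sets of cells.

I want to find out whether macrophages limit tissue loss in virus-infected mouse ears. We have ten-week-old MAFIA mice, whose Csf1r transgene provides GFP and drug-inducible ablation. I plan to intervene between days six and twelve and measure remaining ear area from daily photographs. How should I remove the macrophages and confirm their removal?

Here too, one promoter could choose the cells while I supply their name, and any unintended targets would contribute to the outcome. Csf1r is my driver, and its extra targets are Ly6G+ cells that build up after monocytes and probably have another origin. Losing them worsens tissue damage, so I could wrongly declare macrophages protective.

Showing that GFP+, F4/80+, CD68+ mononuclear cells disappear would settle nothing, however late I looked, because these cells fit that whole description. Clodronate isn't selective either. I'll run MAFIA ablation beside anti-Ly6G and isotype treatments, and recount Ly6C+Ly6G− and Ly6C+Ly6G+ cells afterwards, supporting their identities with separate CX3CR1 reporter mice. If anti-Ly6G reproduces the damage, I cannot assign the ablation effect to macrophages.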